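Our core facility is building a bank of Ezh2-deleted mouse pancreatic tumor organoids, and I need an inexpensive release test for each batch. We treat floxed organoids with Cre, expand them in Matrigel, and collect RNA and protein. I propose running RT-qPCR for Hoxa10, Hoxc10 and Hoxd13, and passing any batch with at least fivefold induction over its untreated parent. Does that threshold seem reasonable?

Any Hox threshold risks rejecting good batches. Ezh2 deletion can leave H3K27me3 at a minority of sites, especially promoters of master regulators. In lung adenocarcinoma tumoroids these include the Hox genes, which stay silent even though the same deletion activates them on plastic. Whether pancreas behaves this way is uncertain, so your release test should not depend on it.

Release batches on an immunoblot showing loss of EZH2 and a strong drop in global H3K27me3, normalized to total H3.

If you also want an RNA marker, develop it in the format you distribute. Sequence several verified null organoid lines and their parents. Examine unfiltered Hox counts, and record genes that are off in both as unexpressed, since a ratio of two background signals means nothing. Map H3K27me3 in the same cultures, then pick reproducibly induced genes whose peaks drop by half or more. Pancreatic lineage genes are the first place to look. Confirm that active EZH2 represses each marker while an inactive mutant does not, and revalidate whenever the medium or format changes.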